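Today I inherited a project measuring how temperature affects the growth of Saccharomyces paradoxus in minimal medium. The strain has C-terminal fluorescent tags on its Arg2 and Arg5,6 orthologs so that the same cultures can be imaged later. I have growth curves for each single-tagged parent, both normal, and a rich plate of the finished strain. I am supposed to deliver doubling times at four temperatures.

Nothing I have shows that the finished strain makes arginine. In S. cerevisiae, these two tags can create an auxotroph although neither does alone, and a rich plate would conceal it.

Could I argue that Arg5,6 is cut in two, leaving the kinase that binds Arg2 free of its tag? No, because that is equally true where the pair fails. A larger assembly may tolerate only one disturbance. The evidence is just plate growth in one S. cerevisiae background, and even losing SAM5 changes which pair fails, so my species needs its own test.

I will wash the untagged strain, both parents and independent double-tagged isolates, then spot tenfold dilutions from OD 0.5 at my assay temperatures. I need rich plates and minimal plates with and without 1 mM arginine. In liquid minimal medium, I will count doublings as log2(final OD / starting OD) and redilute, since reserves might fund the first one or two.

If only the doubles need arginine, I will measure and image the single-tagged strains. Supplementing would stop me from observing normal arginine synthesis.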